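Drive one step of a process hard enough, and you may get less out of the far end. Yeast geneticists meet this when they add gene copies by nicking both sides of a repeat array. Two strong nicks can add fewer copies than a strong nick with a weaker partner, possibly because simultaneous breaks defeat repair. The damage only starts the job, and something else has to finish it.

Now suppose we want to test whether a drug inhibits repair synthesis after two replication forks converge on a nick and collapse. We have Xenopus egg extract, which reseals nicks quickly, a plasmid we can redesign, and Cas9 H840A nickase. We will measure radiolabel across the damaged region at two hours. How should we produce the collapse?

You may want to line up Cas9 targets until nearly every plasmid breaks. But that maximises the trigger, when our signal comes from the response, and a forceful trigger can disable what follows it. Target number corresponds to nick strength in yeast, and completed synthesis to copies gained. If our untreated reaction cannot repair, even an excellent inhibitor will look inactive.

That is the trouble with five tandem targets. They collapse roughly four plasmids in five, yet allow no detectable completion, probably because Cas9 stays bound. Don't borrow the yeast remedy of unequal guides, since the cases share only a pattern. Use one target, a nuclease-dead control and about six replicates. Measure the collapsed fraction, f, with and without drug, and compare each signal with its no-repair baseline, 1 − f/2 of control. Or, since any nick will do, alternate five same-strand Nb.BsmI sites with six tet operators, nick, gel-purify, and block resealing with Tet repressor.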